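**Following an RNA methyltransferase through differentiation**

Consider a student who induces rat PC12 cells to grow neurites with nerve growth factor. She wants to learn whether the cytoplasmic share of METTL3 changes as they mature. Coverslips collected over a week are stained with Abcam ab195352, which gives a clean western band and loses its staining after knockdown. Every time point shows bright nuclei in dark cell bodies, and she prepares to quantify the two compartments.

The catalog number is what an experienced microscopist notices. Although ab195352 detects both METTL3 pools on blots, it largely misses the cytoplasmic one in fixed cells, so dark cell bodies prove nothing. Knockdown establishes specificity alone. The student should stain fresh coverslips with Proteintech 15073-1-AP, titrated against depleted cells in both compartments. Because the evidence comes from a single laboratory, she should verify cytoplasmic detection in her rat cells before calculating ratios. Staining should reveal a cytoplasmic positive control and change in the same direction as fractionation blots and, where feasible, tagged METTL3.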